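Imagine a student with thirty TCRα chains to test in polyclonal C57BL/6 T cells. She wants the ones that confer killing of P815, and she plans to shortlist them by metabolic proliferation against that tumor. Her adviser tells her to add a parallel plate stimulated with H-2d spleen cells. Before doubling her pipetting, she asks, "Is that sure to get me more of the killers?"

Yes, in her system this works. With tumor wells alone, she should expect to throw away about half her killers, and those chains do pass against spleen cells carrying the tumor's haplotype. It doesn't promise every killer, because a chain failing both plates might still kill. Nor can spleen cells replace the tumor, since they can miss a killer too. So she should run both plates, carry forward whatever beats its controls on either, and keep the chains that kill P815 above control levels while sparing a syngeneic tumor.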